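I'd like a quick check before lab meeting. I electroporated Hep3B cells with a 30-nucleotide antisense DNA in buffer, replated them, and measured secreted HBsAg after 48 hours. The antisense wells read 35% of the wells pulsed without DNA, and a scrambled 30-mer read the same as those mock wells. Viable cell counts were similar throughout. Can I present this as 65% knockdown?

HBsAg in the medium reflects how much the cells make and release, so both targeting and delivery can affect it. Delivery is a particular concern when short DNA is complexed with branched PEI, which can lower secretion by about half regardless of targeting. Your DNA entered by electroporation, so no such complex was present, and your scrambled oligo agrees with the mock.

Go ahead with the ordinary calculation: 1 − 0.35 gives 65% knockdown. Plot all three groups with their replicate variation, and mention the similar cell counts.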